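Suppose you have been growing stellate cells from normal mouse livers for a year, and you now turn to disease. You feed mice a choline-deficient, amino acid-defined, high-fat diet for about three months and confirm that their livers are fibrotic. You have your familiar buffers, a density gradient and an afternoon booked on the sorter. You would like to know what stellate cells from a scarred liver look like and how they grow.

Rush ahead, and you may get cloudy wells and wrongly blame your hands. You will refilter everything and watch it happen again, because the bacteria were probably in the liver already, having crossed from the gut.

So act as soon as you start taking the tissue apart. Leave the EGTA flush alone, but give every later buffer, from digestion through sorting, 200 units of penicillin, 200 micrograms of streptomycin and 70 micrograms of gentamicin per milliliter. Keep antibiotics in the medium too. Their long-term effects at these doses are unknown, so your controls get the same. The evidence for the source is limited, so watch a diet culture, a chow culture and plain buffer daily. If only the first turns, test the liver by 16S qPCR.

Your other mistake would be assuming that fibrosis always empties stellate cells of droplets. Expect roughly a third of your gradient cells to be swollen with droplets, easily damaged and green under 488 nm light. Gate them against chow and sort gently. They look like stellate cells, but use desmin, CD45 and F4/80 to check for macrophages.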